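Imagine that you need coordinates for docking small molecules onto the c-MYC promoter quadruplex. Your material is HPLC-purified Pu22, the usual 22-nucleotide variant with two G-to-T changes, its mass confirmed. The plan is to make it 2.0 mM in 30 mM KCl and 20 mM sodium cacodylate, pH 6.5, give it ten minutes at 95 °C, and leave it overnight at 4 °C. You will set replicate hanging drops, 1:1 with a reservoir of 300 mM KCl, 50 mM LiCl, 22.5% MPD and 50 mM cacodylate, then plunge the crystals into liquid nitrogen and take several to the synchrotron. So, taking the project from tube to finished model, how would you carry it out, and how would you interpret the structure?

Let's follow one strand. At 95 °C it largely unfolds, then cools around potassium into a parallel quadruplex. In the drop it meets about 165 mM KCl and 11% MPD, both roughly doubling as water leaves over days. Could it refold? Dehydration can switch telomeric quadruplexes, but it favours the parallel form, which Pu22's short loops already strongly prefer. We have little reason to expect a switch, and lithium competes poorly for the channel.

Next our strand meets its neighbours. Its outer tetrads can stack, and its flexible ends can move into lattice contacts. That takes little energy, so we should expect some rearranged flanking bases around an intact core. Plunging then traps that state.

We can go ahead as planned. We keep trays at constant temperature, loop crystals quickly to prevent drying, and freeze directly, since the equilibrated MPD should provide cryoprotection. We collect from the best crystals, solve by molecular replacement with a parallel guanine core, and build loops and tails into difference density. We then place the channel potassium ions and refine while watching R-free and geometry.

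We expect three stacked tetrads, two potassium ions between them, and propeller loops of one, two and one nucleotides, representing the solution fold. For docking, we take one quadruplex, retain its channel ions and inspect symmetry contacts. We treat any stacked dimer as probable packing and sample alternative flanking conformations, including ones capping the tetrads, because those bases shape the ligand pockets.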